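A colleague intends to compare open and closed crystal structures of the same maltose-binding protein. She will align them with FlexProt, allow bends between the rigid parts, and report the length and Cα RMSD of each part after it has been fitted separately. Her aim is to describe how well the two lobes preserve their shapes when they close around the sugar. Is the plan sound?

The plan is sound. RMSD measured after bending causes trouble when Matt or FlexProt is used to distinguish distant homologs from decoys. Unrelated domains also fit much better once bent, so that task calls for scoring the matches with one rigid superposition of the original coordinates.

Here both structures are the same protein. Their relationship is given, and there are no decoys to reject. The question concerns shape within each lobe, and fitting the parts separately removes the hinge motion that would otherwise obscure the answer. A single superposition could not fit both lobes at once, and its RMSD would mix their relative movement with any internal distortion.

She should run the flexible alignment, note where the bends fall, and list the residue range, number of matched Cα atoms and RMSD for each fitted part. A low value over a long stretch means that the stretch keeps its shape during closure, while a higher value points to internal rearrangement. She can go ahead and report the separately fitted values as proposed.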